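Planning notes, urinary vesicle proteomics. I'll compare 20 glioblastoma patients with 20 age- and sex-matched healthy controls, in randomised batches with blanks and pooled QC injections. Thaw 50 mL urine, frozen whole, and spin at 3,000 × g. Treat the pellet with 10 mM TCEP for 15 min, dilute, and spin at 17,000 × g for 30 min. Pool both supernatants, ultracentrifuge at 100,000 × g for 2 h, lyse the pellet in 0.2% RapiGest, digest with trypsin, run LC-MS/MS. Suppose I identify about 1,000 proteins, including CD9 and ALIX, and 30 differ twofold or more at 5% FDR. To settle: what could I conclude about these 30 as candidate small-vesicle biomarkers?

Suppose the 30 proteins later prove absent from purified small vesicles, despite clean blanks and tight QC injections. Those controls monitor the analysis, while CD9 and ALIX show only that vesicles are present. None reveals what else reached the pellet.

Working backwards, the ultracentrifuge receives two supernatants. Only the one recovered from the TCEP-treated pellet has been cleared at 17,000 × g. The main supernatant has seen just 3,000 × g, so it retains large vesicles and many organelle fragments, which will sediment at 100,000 × g. Freezing whole urine adds to this load by rupturing shed cells before they can be removed, releasing small membrane fragments that even a 17,000 × g spin would leave behind. Contamination is therefore likely.

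Could it create twofold differences? Equal contamination would mostly add background, but a protein derived mainly from debris needs only about twice the relative cell contribution in one group. Urinary cell counts readily vary more than that, and catheterisation or dexamethasone treatment could shift them systematically in patients. Age and sex matching would not prevent this.

The 30 would be candidate differences in a crude urinary particle fraction, with neither small-vesicle origin nor tumour specificity established. Fresh urine should be cleared of cells before freezing, and all material should pass through the 17,000 × g spin. For existing frozen samples, add that spin, compare urinalysis and treatment records, and check debris markers such as calnexin and TOMM20. Candidates should then co-fractionate with CD9 and ALIX on a density gradient before being called small-vesicle biomarkers.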